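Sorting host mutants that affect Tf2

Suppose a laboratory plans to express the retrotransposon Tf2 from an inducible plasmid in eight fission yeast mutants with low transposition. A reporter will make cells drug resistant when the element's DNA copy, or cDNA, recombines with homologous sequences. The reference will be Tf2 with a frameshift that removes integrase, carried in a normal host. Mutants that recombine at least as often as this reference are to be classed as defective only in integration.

Recombinant colonies arise after an element has been expressed, reverse transcribed and delivered to a homologous target. Their frequency therefore reports on the steps before integration, provided that the reference shows what losing integration alone would cost.

For the related element Tf1, expressed from a plasmid in fission yeast, removing integrase roughly halves recombination, while a stable but catalytically dead integrase leaves about two-thirds. That gap is not established for Tf2. If it carries over, a frameshift reference would pass mutants that have lost more than integration, so measure the Tf2 baseline before sorting anything.

1. Build intact, frameshift and integrase active-site mutant versions of Tf2 with an identical reporter, so that construct differences cannot create a gap.
2. Take at least three independent isolates of each in the normal host.
3. Confirm that both mutant elements transpose at background level, and show by immunoblot that the active-site mutant has a normal amount of integrase.
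4. Induce these controls and the eight hosts carrying intact Tf2 together in liquid. Start with four days, the period used for Tf1. Replica-printed patches miss drops of about twofold.
5. Plate with and without the drug. Divide resistant colonies by viable cells, correcting both for dilution, and express each frequency as a fraction of that for intact Tf2 in the normal host.
6. Compare the two mutant elements. If they match, keep the frameshift. If the active-site mutant is reproducibly higher, make it the baseline. Draw the cutoff from your own replicate scatter.
7. Immunoblot integrase and the structural protein Gag in all eight hosts, since adequate recombination does not establish normal expression. Set aside any with either protein down twofold or more.

Measure cDNA in low scorers before assigning them an earlier defect. Carry forward as integration candidates those that meet the measured Tf2 baseline and pass both blots.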